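When can the passage of time imitate a biological effect? The enzyme endothelial lipase loses activity at body temperature, and heparin speeds the decline by an unknown route. After incubation, a heparin-treated sample can look inhibited when it has simply decayed faster. Any protein that changes while standing can mislead in this way.

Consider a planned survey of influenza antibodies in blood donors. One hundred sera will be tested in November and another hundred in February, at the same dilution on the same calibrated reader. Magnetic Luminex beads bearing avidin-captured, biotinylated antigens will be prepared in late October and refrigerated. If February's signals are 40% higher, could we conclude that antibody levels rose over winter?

The groups meet the same preparation at different ages, so whatever happens to it meanwhile enters the comparison. The bead-bound antigen stands where the lipase did, and season replaces the supposed inhibitor. Unlike the enzyme's activity, however, bead signals can increase as well as decrease, probably through antigen instability. The winter rise could therefore be false.

To make it interpretable, freeze single-use bead aliquots at −80°C immediately after preparation. Even avidin-captured antigens tolerate one freeze-thaw in ordinary storage buffer. Confirm this for each antigen after 24 hours, seeking a coefficient of variation below 10% between frozen and refrigerated beads. Include freshly thawed control serum on every plate, and accept a rise in the donors only if that control stays level.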